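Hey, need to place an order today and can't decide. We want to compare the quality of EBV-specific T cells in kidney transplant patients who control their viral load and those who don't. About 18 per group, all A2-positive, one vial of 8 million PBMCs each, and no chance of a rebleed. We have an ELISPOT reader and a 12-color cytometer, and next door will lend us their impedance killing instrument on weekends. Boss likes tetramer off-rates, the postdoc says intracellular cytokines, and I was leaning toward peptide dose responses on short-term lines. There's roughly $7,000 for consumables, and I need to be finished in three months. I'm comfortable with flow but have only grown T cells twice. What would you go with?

I'd go with ex vivo intracellular cytokines, plus a small tetramer stain. It suits your flow skills, and EBV-specific cells are usually frequent enough to measure directly.

1. Order the A2-restricted BMLF1 and LMP2 peptides, matching tetramers, brefeldin A, monensin and fixation/permeabilization buffers. With antibodies, this should roughly fit your budget, but get the tetramer quote first.
2. For function, use viability, CD3, CD8, IFN-γ, TNF, IL-2 and CD107a. For phenotype, replace the last four with tetramers, PD-1, CD45RA, CCR7 and CD127.
3. Practice on healthy A2-positive cells, then run batches containing both patient groups and a reference donor.
4. Expect about 5 million cells after thawing and resting overnight. Allow a million each for tetramers, vehicle and the two peptides, leaving some for a positive control.
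5. Stimulate for six hours at 1 µg/mL, with CD107a antibody from the start and both transport inhibitors after an hour.

Choose your primary endpoint beforehand, such as the fraction of responders with three or more functions, and record immunosuppression, which could explain a difference.

Off-rates are better if the question is specifically TCR binding, but take more optimization. Lines allow dose responses and killing assays, but culture changes the qualities you're comparing and risks irreplaceable samples.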